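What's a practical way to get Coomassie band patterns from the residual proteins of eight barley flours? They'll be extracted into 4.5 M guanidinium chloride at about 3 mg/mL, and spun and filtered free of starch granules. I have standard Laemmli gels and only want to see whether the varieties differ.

Best answer. Starch gelling on boiling would be most people's concern, but you're removing it.

What remains is a solvent that throws a precipitate with the gel's detergent. A reaction between reagents can look disastrous while leaving enough analyte free to travel.

So expect guanidinium and SDS to cloud your wells, and don't bin the gel on that account. Sufficient protein probably slips in early. This works for nuclear extracts, but for barley, check for losses and shifts with a known mixture, with and without guanidinium, in lanes far apart.

Try it without cleanup, since roughly 3 M guanidinium can still give resolved lanes. Add 8 µL of water to 16 µL of each extract so that they all match, then 6 µL of 5× Laemmli buffer. Boil, load promptly and run at 80 V. Once the precipitate has formed and the dye has entered the stacking gel, power down, flush the wells, swap in fresh running buffer in the gel compartment, and continue as normal.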